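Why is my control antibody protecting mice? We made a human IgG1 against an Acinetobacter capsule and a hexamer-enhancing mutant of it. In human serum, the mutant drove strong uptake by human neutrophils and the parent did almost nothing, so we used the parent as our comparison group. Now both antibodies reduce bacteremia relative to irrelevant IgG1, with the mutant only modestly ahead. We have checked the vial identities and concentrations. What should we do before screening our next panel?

Check the source of complement first. Your screen used human complement, while the animals supplied their own. A wild-type human IgG1 can be nearly silent in the first and active in the second, so the screen may have exaggerated the mutant's lead. That pattern is known from just one pneumococcal antibody family, but you can test it directly.

Titrate both antibodies twofold from 8 µg/mL in 2.5% serum from your mouse strain and in 2.5% IgG/IgM-depleted human serum. Human neutrophils work with both. Raise the mouse serum only if a positive control barely exceeds background. For each serum, include no antibody, irrelevant IgG1, and both antibodies with serum heated at 56°C for 30 minutes.

Compare raw fluorescence, since normalizing to the parent would erase the change you are looking for. At equal uptake, divide parent concentration by mutant concentration. A smaller ratio in mouse serum, with parent activity that disappears on heating, supports this explanation.

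Put both sera in the main screen for your next panel. Choose mouse candidates from the mouse curves, and keep the human curves for judging clinical promise.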